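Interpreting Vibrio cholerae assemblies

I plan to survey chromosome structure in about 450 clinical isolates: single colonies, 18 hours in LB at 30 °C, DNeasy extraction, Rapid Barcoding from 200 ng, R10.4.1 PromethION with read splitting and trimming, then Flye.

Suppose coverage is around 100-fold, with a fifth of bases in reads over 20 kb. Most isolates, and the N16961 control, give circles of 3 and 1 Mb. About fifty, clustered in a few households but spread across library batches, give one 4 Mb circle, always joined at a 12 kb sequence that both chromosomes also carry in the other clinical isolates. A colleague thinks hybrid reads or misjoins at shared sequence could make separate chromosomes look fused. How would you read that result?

Flye resolves a repeat using reads that cross it and anchor in unique sequence on both sides. If the chromosomes are separate, those reads link chromosome 1 to chromosome 1, and chromosome 2 to chromosome 2. If they have fused by recombination at the repeat, the reads link one chromosome to the other at two junctions.

You have roughly 20-fold coverage in reads over 20 kb, so each copy of a 12 kb repeat should be spanned by something like ten reads. That is ordinarily enough to resolve it. Hybrid reads are uncommon with ligation-free rapid libraries, are reduced further by splitting, and join molecules at essentially random positions. They would not repeatedly outvote correct reads at one locus.

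The distribution also argues against an artefact. The other 400 or so clinical isolates carry the same repeat on both chromosomes and went through the same process, yet they assemble as two circles. The single circles follow households across library batches, as an inherited structure passed between contacts would.

I would read this as a real chromosome fusion in those isolates, most likely formed by homologous recombination between the shared 12 kb copies and then transmitted. Your existing reads can document it, since they should span both fusion junctions with few or none supporting the separate arrangement. The fifty isolates probably represent one or a few fusion events, which their phylogeny will help you count.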